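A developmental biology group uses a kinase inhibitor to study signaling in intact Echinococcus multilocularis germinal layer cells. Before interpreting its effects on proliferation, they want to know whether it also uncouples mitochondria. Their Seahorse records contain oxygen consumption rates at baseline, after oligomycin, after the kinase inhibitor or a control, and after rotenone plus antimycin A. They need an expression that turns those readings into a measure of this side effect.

Write the measured rate as R = M + N, the mitochondrial and non-mitochondrial contributions. If rotenone plus antimycin A blocks a fraction f of M, the remainder is (1 − f)M + N. Subtracting it yields fM, which equals M only with complete inhibition.

One laboratory's observation suggests f can be near zero here, so check against vehicle using proven stocks. If so, M remains unknown.

Across the compound injection, however, an unchanged N cancels. Scale that difference by the well's preceding rate: (R after − R before) / R before. A rise exceeding vehicle supports uncoupling when TMRE staining also shows depolarization.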